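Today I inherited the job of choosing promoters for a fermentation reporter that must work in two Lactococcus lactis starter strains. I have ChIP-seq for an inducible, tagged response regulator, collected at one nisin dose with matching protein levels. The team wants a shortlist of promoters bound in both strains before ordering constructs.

Simply intersecting these lists could discard good promoters. Matched protein can conceal a roughly fivefold phosphorylation gap, which can hide sites in either starter. I need ChIP-seq and Phos-tag measurements from both at low and fourfold higher nisin. I will keep promoters passing identical thresholds in each strain at either dose, flagging those needing high induction. Peak counts won't tell me activity, so I'll compare each site's enrichment against phosphorylation, with non-promoter peaks separate. Since findings elsewhere are inconsistent, I should check binding in a kinase mutant of the more phosphorylated starter.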